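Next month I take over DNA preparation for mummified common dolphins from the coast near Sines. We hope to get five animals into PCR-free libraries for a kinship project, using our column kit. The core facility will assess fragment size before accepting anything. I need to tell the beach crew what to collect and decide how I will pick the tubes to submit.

Ordinarily I would request skin and submit the strongest extract, but concentration won't tell me fragment length. Skin gives more, cleaner DNA from these mummies, while frozen muscle gives longer pieces, possibly helped by milder processing. Labs disagree, so I'll first compare both tissues from three animals, frozen and in ethanol, with equal digestion times, using a gel and long cetacean-specific PCR. Only better amplification will move me off frozen muscle. I'll ask for lots of muscle at −20 °C, plus reserve skin in 96% ethanol, and pick tubes by measured size.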